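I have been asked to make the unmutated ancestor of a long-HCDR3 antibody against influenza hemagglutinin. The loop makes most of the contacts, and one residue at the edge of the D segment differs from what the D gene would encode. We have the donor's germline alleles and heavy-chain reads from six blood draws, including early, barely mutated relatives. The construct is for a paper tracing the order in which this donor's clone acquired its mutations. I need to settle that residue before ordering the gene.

Reads like these descend from one recombination event, followed by somatic mutation. Other people make their own junctions, so if my construct had to represent the cells a vaccine must prime, I would search unexposed donors for this D-J junction, leave the position open, and take the commonest residue.

But this paper traces one donor's clone, so that single event is exactly what I want. I will align the nucleotides to the donor's alleles, build the lineage tree, infer the ancestral codon, and report how well it is supported.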